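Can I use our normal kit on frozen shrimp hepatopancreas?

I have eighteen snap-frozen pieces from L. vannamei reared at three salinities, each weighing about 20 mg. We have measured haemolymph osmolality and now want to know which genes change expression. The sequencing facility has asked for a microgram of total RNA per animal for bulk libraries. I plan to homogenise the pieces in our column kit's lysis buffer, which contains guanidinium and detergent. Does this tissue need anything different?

Your usual kit is a reasonable choice, and you can use its lysis buffer as supplied.

Frozen hepatopancreas does need special handling when the goal is intact nuclei, as in single-nucleus sequencing. Its nuclei come free as it thaws in buffer, and even the usual small dose of Tween-20 can then make them unusable. For that purpose you would leave detergent out.

Your facility wants total RNA, though, so no nucleus has to survive. You want membranes dissolved and RNases inactivated as quickly as possible. Switching to a mild salt buffer would only give this digestive organ's enzymes time to degrade your RNA.

Keep each piece on dry ice until it enters the lysis buffer, and homogenise it immediately and completely. Stay within the column's tissue limit, spin out insoluble material, and follow the kit instructions, including DNase treatment. Spread the three salinities across your extraction batches. Then measure concentration and inspect an electrophoresis trace for degradation before submitting the samples.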